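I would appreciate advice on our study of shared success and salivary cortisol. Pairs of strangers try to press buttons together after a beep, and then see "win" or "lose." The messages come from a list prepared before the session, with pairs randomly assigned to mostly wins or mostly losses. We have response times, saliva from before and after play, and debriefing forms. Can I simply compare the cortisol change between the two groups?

Yes, compare the groups as randomized.

Games like yours can mislead when wins are earned by a gap below (RT1 + RT2)/8 and then read as coordination. Partners who merely jump at the beep often meet that margin. Designers can discourage this by gradually shrinking the margin at short response times and announcing that quick responses make the task harder, with the details withheld.

Your outcomes were fixed before anyone pressed. No strategy could gain a win, and there is no margin to adjust. My plan would be the standard one.

1. Calculate each person's cortisol change, using a log scale if the concentrations are skewed.
2. Average the changes within each pair, since pairs were randomized.
3. Estimate the group difference with a confidence interval, accounting for time of day.
4. Describe it as an effect of success feedback, because the assigned wins say nothing about actual coordination.

Behavior in these games is not consistent across laboratories, so check your response times and debriefing forms to see how people played and whether they believed the messages.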